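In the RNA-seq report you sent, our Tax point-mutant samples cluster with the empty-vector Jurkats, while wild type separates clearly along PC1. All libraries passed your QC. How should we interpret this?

The simplest reading is that the mutant has little transcriptional effect in these samples. That could mean true loss of function or too little mutant protein, and library QC cannot distinguish them.

Loss of function is plausible if the mutation disables NF-κB activation, which drives much of the Tax response in Jurkats. Before concluding that, map the reads to the construct to confirm comparable Tax expression and the expected substitution. Absent Tax reads would point to failed delivery or a sample mix-up. Then blot matched whole-cell lysates, because a point mutant can have normal RNA but unstable protein. NF-κB activity can itself sustain Tax protein in T cells, so an NF-κB-defective mutant may be scarce and lose targets of other pathways too. This may not hold everywhere, so check in your own Jurkats, even if the mutant expresses well in 293T cells.

Clustering also doesn't establish that the mutant is inert, since a large wild-type effect can dominate PC1. Look at later components and test mutant against empty vector directly, including batch in the model and checking that wild type wasn't processed separately. Examine NF-κB targets such as NFKBIA, TNFAIP3 and BIRC3, and plot mutant against wild-type fold changes. A uniformly shallow slope suggests general weakening, while a preserved subset suggests a selective defect.

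If protein levels match and the mutant retains an expected activity, such as LTR reporter activation for M22, you can report a pathway-specific loss of function. If protein is low, titrate wild-type plasmid down to match it, keeping total DNA constant, before sequencing again.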